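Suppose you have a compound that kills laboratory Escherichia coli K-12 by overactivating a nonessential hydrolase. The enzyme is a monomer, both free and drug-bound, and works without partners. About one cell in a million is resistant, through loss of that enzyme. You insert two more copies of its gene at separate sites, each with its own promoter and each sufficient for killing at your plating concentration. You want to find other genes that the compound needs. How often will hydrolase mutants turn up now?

They should almost never turn up. Extra copies can fail when a drug activates an oligomer, because faulty subunits from one gene capture healthy subunits from the rest, especially if the faulty gene is the most expressed during treatment. Our enzyme, though, works alone. A broken molecule has nothing to capture, and either remaining copy still kills the cell.

So go ahead and multiply. Three independent losses give roughly (10⁻⁶)³, or 10⁻¹⁸. Recombination between copies can raise that figure, but masking should remain strong. Plate large populations, confirm that survivors are resistant, and sequence their genomes as usual.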